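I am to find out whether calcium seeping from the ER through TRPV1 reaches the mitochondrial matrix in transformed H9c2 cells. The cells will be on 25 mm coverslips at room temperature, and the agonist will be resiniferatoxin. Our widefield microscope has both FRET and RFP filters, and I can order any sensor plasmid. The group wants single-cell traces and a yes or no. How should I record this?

The word I keep returning to is "seeping". A gradual supply into a pool that is constantly being drained may hardly change its level. A detector suited to big swings can then draw a flat line while material really is arriving.

Here TRPV1 is the supply, and the SERCA pump, returning calcium to the ER, is the drain. Matrix calcium will probably stay close to its resting 0.1 µM. With the wrong sensor I would tell the group no when the answer is yes.

That rules out my instinctive choice, 4mtD3cpv (Kd about 0.6 µM). Its ratio resists artifacts and it reports ATP responses, yet it misses this leak. Mito-R-GECO1 detects it, probably through tighter binding (Kd about 0.14 µM), though dynamic range may contribute.

I'll transfect mito-R-GECO1 48 hours ahead and image every 5 seconds in calcium-free buffer with 1 mM EGTA. After a baseline, I'll add agonist and record for several minutes, titrating up to 10 µM because nanomolar doses may not suffice. I won't preincubate, since the early rise becomes a fall by 30 minutes. Each run will finish with 1 µM ionomycin, and I'll compare each cell's fractional brightening with vehicle, checking matrix pH in parallel because alkalinization also brightens this sensor.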